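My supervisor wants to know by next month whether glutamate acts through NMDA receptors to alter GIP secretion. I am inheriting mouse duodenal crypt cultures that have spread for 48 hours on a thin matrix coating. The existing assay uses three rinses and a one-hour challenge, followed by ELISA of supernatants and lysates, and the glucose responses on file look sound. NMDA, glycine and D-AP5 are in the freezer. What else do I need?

Above all, I need the crypts still on the plate at harvest. Dropping Mg²⁺ would free the channels, but it can also release established crypts quickly, calcium notwithstanding. That GLUTag cells manage without it is no reassurance. My rinses will contain 1.2 mM, as will my default challenge buffer.

Nobody has established a safe minimum, and the warning itself is anecdotal. I will rehearse the complete assay on extra wells, challenging at 1.2, 0.6, 0.3 and 0.1 mM. Paired photographs will give me crypt counts. I will go only as low as leaves retention, LDH leakage, resting GIP and the forskolin/IBMX response unchanged. Failing that, I can try slightly raised KCl with its own controls.

Then I will test D-AP5 by itself and with NMDA plus glycine, without assuming a direction. A null result might just reflect residual block.

Every plate gets a final look, and every supernatant gets spun. If fractional release climbs while crypt numbers or total GIP fall, I should suspect missing lysate.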